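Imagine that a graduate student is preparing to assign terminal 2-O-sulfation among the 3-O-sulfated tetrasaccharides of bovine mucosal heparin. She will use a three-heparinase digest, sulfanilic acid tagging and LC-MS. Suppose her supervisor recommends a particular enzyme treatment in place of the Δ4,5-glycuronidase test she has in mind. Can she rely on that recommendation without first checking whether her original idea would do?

**What should the supervisor be recommending, and why?**

The right treatment is 20 milliunits of Δ4,5 2-O-sulfatase at pH 7.0 for 24 hours at room temperature. In this material, glycuronidase leaves many 3-O-sulfated tetrasaccharides uncut even though their terminal 2-OH is free. Counting every uncut tetrasaccharide peak as 2-O-sulfated would make her wrong about half the time.

**Must she confirm that problem herself before switching?**

No. It is established for her heparin source, her digestion and her tag. Its cause remains unsettled, but the sulfatase result does not depend on the explanation, because that enzyme removes the terminal 2-O-sulfate directly.

**Does that mean she can run the treated sample alone?**

No, because the untreated digest is part of the measurement. Products often merge with peaks already present, so she needs both runs to see what grows. The same pair shows whether ΔIs-IIsglu converts, confirming enzyme activity at no extra cost. She should adopt the sulfatase now and assign 2-O-sulfation wherever a peak gives way to a product 80 Da lighter.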